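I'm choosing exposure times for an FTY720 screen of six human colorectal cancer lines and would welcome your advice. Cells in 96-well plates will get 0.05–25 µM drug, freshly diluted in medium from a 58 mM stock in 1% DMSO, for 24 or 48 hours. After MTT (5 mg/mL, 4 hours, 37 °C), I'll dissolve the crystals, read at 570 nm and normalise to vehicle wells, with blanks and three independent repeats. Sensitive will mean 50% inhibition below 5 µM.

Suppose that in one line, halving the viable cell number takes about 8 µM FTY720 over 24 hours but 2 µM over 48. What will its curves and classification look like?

Both curves should fall sigmoidally from about 100% of vehicle on a log dose axis, crossing 50% near 8 µM at 24 hours and 2 µM at 48 hours. The line will miss your sensitivity cutoff at 24 hours and meet it at 48.

MTT signal roughly tracks viable cell number, and longer exposure lets killing and growth inhibition accumulate, shifting the curve about fourfold to the left. Both midpoints lie within your dose range. The solvent will not contribute, since the top dose contains only about 0.0004% DMSO. I would classify at 48 hours to capture slower responders, and state the exposure time with every IC50.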